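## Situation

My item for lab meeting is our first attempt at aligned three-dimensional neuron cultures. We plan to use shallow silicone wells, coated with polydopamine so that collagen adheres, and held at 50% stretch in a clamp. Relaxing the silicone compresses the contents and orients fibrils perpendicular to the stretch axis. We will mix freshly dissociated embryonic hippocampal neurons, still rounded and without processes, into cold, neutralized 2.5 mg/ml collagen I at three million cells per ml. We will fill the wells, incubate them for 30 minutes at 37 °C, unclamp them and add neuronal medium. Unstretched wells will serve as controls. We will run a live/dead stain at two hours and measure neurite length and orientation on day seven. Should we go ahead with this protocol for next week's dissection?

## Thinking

Let's start with what unclamping does. Going from 1.5 times resting length back to resting length compresses the contents by a third, while the well widens by up to about a fifth. A fibril at 45 degrees to the stretch axis would turn to roughly 60 degrees, so the direction is right, provided the fibrils follow the silicone.

Could the gel simply slip? The wells are shallow and coated with polydopamine, so I doubt it. Shallow wells also make oxygen starvation unlikely at your density, and there are no neurites to tear yet.

But what state is the collagen in when you release it? From general knowledge of collagen, a small volume should be largely set after 30 minutes at 37 °C. You would be deforming a connected network, whose fibrils can buckle as well as rotate, with cell bodies trapped inside it. Embryonic neurons are very soft, so they should take up much of that strain. Rapid deformation of this size is in the range that injures neurons, and being rounded does not protect the cell body from being squeezed. Your unstretched controls would escape this, so a difference in neurite length could reflect injury as well as alignment. The live/dead stain would reveal acute killing, but only after you had spent the dissection.

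Would releasing immediately solve it? Probably not, because liquid collagen would flow and then gel randomly. The useful window should be partway through assembly, when young fibrils can turn and the material can still flow around the cells. Further gelation would then preserve the orientation. I can't be sure the late release would harm your cultures, but the risk is substantial and cheap to reduce.

So keep next week's dissection, but unclamp during partial gelation and finish setting at 37 °C before adding medium. This week, release cell-free wells at about two, five and ten minutes, image the fibrils once set, and use the earliest time that gives clear alignment.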